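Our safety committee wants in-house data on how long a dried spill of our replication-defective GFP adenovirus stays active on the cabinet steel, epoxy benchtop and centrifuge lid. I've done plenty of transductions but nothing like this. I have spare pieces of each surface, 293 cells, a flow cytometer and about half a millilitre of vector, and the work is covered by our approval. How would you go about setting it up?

I'd dry small spots on each material, elute them over two weeks and titrate the remaining GFP-transducing units by flow. Adenovirus can last for weeks when dry, so prepare spares for later points.

- Start with a pilot. Titrate the stock and check recovery from each surface just after drying. Aim for about 10⁷ transducing units per spot if the stock allows, giving roughly three to four logs of measurable loss.

- Clean pieces about 1 to 2 cm across with detergent, water and 70% ethanol, then dry them. Leftover disinfectant would falsely shorten survival.

- Spot 10 µL in the liquid you would really spill, since protein and glycerol affect drying and survival. Let it bead or spread as a spill would, and measure the wetted area on each material. Dry in the cabinet, then hold in a labelled, vented container, logging temperature and humidity.

- Sample three separate pieces per surface when just dry and on days 1, 3, 7 and 14, with a spare set for day 28. That takes 540 µL, so dilute about fivefold to leave enough for the pilot and controls.

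- Elute in 1 mL of medium with 2% serum, soaking for ten minutes and pipetting over the spot consistently. Freeze all eluates once at −80°C and assay them together.

- Add tenfold dilutions to 293 cells in 24-well plates. Harvest and fix at 20 to 24 hours, because 293 cells supply E1 and later spread inflates the count. Use wells with about 1 to 20% positive cells where possible. Units per piece equal the positive fraction times cells at infection, divided by the fraction of eluate added.

- Include untreated cells, a frozen input aliquot and eluates from blank pieces, both alone and spiked with vector, to catch toxicity or inhibition.

Report log loss against time, showing the initial drying and recovery loss separately, and give negatives as below your detection limit. Give the starting units per mm² wetted too, because denser deposits tend to stay detectable longer. A neat spill may outlast your diluted spots, which you can check with a few undiluted ones on day 28. I'd also add a set treated with your usual spill disinfectant, neutralized before assay, since the committee will probably ask whether cleanup works.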